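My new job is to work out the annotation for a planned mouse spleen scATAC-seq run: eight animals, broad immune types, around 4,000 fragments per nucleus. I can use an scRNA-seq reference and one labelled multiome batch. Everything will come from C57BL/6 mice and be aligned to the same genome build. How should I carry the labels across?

Strain mismatch would be most people's first thought, but these are all C57BL/6.

What bothers me is having far more places to look than observations per cell. Divide a small count among enough bins and most are empty by chance, so a classifier has little to grip. Wider bins can help, provided they keep the important differences.

Peaks would be my narrow bins. The multiome bridge lets me use them, enhancers and all, but I could pay in mislabelled cells. In human marrow, gene activity scores tend to give fewer errors, probably through being less sparse. I can only suspect that spleen behaves likewise.

I'll therefore start with gene activity, counting the gene body plus 2 kb upstream, with one definition and one normalization for bridge and query. The bridge stays, with that matrix as its ATAC side. I'll hold out some multiome cells, predict them from ATAC alone with each input, and average the misclassification rates across types. That won't capture batch effects, but it should show whether pooling helps here. I'll switch to peaks only if they score better.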